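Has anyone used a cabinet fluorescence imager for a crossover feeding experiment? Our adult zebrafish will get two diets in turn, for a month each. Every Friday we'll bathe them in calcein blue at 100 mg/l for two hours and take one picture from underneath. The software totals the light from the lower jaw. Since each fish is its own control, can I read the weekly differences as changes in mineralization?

**Best answer:** Not yet. Calcein blue also stains the keratinized caps of breeding tubercles on the jaw. Patches can go dark overnight and become stainable again 7–14 days later, probably through shedding, so pairing won't cancel them.

Image a few stained fish per group from below and sideways, restaining two weeks later if no superficial discs or rows glow. If they glow, compare totals with and without them. If the difference matters, try mapping tubercles in reflected light and fluorescence, then measuring one region that avoids them and their glow at every session.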